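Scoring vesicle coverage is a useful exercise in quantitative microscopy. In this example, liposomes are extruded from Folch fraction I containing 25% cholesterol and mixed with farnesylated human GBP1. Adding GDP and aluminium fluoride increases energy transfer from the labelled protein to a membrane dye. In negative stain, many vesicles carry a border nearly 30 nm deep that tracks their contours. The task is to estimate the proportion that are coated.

Count vesicles in randomly chosen fields, and divide the number with borders by the total. This ordinary reading is appropriate here. Trouble arises with Folch alone, or Folch given only extra anionic lipid, because GBP1 then mainly builds free discs and stacks that can pass for coated membranes. The present mixture includes enough cholesterol to support binding, and the energy transfer corroborates the images. Report the proportion for each independent preparation. Not every laboratory finds the same lipid dependence, so confirm the fluorescence increase whenever you open a new lot of extract.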